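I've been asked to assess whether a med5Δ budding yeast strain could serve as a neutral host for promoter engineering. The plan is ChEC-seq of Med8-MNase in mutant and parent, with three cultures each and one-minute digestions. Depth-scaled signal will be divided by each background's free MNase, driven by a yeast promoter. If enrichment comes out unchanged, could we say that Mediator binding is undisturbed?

What catches my eye is that the control carries the mutation too. Whenever a reference can respond to the variable under test, a flat ratio may mean that nothing moved or that both terms moved together. I remember this from pull-downs, where a captured protein can help its bait stay on the beads. A poor binder then lowers both recoveries, and dividing one by the other hides part of its defect.

Fusion cleavage is my captured protein, and free MNase is my bait. If the deletion lowered both binding and control signal, we would approve a disturbed host. I can't predict the direction for this strain, but mutations can alter free MNase's expression and cutting, and depth scaling doesn't reliably remove that.

I'll compare both proteins by western blot and superimpose the scaled control tracks. If either differs, I'll calculate log2(U/T) within each library, where U covers 500 bp upstream of the transcription start and T covers 500 bp centered on the accessible, unbound transcription end site. Free MNase gets its own score as a negative control, neither divided out nor subtracted. If that stays low and the fusion's higher scores match across gene sets, I'll report no detectable change in enrichment.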